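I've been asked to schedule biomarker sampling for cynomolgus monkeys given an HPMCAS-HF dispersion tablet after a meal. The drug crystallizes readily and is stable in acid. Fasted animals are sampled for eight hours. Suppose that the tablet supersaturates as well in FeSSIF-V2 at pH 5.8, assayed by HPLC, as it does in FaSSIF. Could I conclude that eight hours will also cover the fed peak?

Degradation during a long stay in a full stomach comes to mind first, but this drug tolerates acid.

What bothers me is letting one customary condition represent a range. Materials have their own working windows, so a tie at one point can hide a gap at another. Cool-adapted fat cells have a higher maximal respiration than controls at 31°C, yet can look no different at the usual 37°C.

My customary condition is pH 5.8, whereas fed monkeys reportedly run from about 5 to 6. I could be overestimating release, and would then stop sampling before the peak and call the drug inactive.

So no. HPMCAS-HF can release well at 5.8 and very poorly at 5.0–5.5, where the drug probably crystallizes while trapped in undissolved polymer. I'll test pH 5.0, 5.5, 5.8 and 6.0 for five hours, alongside crystalline drug, and put the leftover solids under the microscope. No supersaturation at the low end, plus crystals, would warn of a smaller and far later peak. I'd then sample to 48 hours, with several points between 8 and 24.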